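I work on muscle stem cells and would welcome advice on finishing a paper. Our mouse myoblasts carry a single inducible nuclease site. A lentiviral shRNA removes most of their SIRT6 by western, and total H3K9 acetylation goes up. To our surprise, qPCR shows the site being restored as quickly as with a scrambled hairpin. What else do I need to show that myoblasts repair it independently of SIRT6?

You need evidence that SIRT6 stopped working at that site. A pool too small to keep the whole genome deacetylated may still serve one break.

1. Harvest both hairpin lines before induction, at its end, and across repair, for example 4, 16 and 24 hours later. Adjust the times to recruitment in the scrambled line, adding early ones as needed. Split each harvest for chromatin, western and repair qPCR, and confirm similar cutting.

2. Immunoprecipitate SIRT6, H3K9ac and total H3, alongside IgG, using the same antibodies throughout. Amplify next to the cut and at a distant locus.

3. Convert to percent input and subtract IgG. Wherever scrambled cells give a clear signal, divide knockdown by scrambled to get residual occupancy. Normalize H3K9ac to H3, and compare with uncut cells.

Read the whole course, because recruitment may simply be postponed. Background occupancy with persistently high acetylation supports your claim. If SIRT6 appears and acetylation drops, report unchanged repair at this depletion, leave the requirement open, and repeat these measurements in a knockout.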